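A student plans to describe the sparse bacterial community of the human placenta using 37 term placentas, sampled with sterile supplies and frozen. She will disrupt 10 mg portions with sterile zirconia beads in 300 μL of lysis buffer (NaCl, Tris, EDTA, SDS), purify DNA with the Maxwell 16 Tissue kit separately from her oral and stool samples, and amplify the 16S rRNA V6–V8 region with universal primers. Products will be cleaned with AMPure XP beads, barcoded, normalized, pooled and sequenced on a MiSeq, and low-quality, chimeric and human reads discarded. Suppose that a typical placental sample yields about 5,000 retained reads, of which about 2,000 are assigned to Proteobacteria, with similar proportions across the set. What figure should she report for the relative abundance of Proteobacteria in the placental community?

The arithmetic gives me 2,000 out of 5,000, or 40%. If that turned out to be wrong despite clean handling and good reads, where would the error have entered?

Working backwards, the filters remove poor, chimeric and human sequences, but pass any real bacterial sequence, whatever its source. Normalising the libraries hides how little template each started with. Extracting separately from oral and stool samples limits carryover from them. None of these steps reveals bacterial DNA already in the beads, buffer, kit or PCR reagents. Sterile supplies can still contain DNA, and I see no extraction blank in the plan.

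Could that background be large enough to matter? In stool it would be swamped, but 10 mg of placenta holds very few bacteria, possibly none, so reagents could supply most or all of the template. Proteobacteria such as Ralstonia, Pseudomonas and Bradyrhizobium are typical reagent contaminants. Similar proportions across 37 women also fit a shared reagent source, so the consistency doesn't reassure me. I think contamination is the likeliest explanation for much of this signal.

She therefore shouldn't report any figure for the placental community from these data. She can say only that about 40% of retained reads were Proteobacteria, of undetermined origin. She needs blanks carried through bead beating, extraction and sequencing with the same reagent lots, plus no-template controls, a diluted mock community and 16S qPCR. Only taxa clearly exceeding the blanks, and not explained by delivery, would be candidates. Quite possibly no community will remain to describe.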